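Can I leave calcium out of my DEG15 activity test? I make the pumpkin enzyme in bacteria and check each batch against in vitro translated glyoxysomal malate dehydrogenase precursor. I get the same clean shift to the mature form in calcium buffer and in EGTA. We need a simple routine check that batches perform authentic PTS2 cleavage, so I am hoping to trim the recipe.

Best answer: The ingredient to change is the substrate. That precursor is cut at the right position even by unrelated proteases, so a batch with only general protease activity will pass your check. Specific processing is attributed, in watermelon, to a dimer favoured by calcium, which makes your EGTA result another reason for caution.

Use labelled precursors of thiolase and glyoxysomal citrate synthase. Add 10 µL of fresh enzyme to 10 µL of each, and incubate at 30°C for three hours and overnight. Keep two conditions, 2 mM calcium with calmodulin and 2.5 mM EDTA/EGTA. Accept a batch only when both proteins yield sharp bands matching mature markers, with none in buffer-only or inactive-enzyme lanes. Weaker cleavage in chelator is supporting evidence. Separately, digestion of 0.13% β-casein over 24 hours at 30°C will reveal general proteolysis.

You might reject every batch, since calcium and calmodulin need not rescue soluble bacterial DEG15. Experience with this is narrow, though. Before making the assay routine, try to confirm with plant-derived dimer that your substrates can be processed under these conditions.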